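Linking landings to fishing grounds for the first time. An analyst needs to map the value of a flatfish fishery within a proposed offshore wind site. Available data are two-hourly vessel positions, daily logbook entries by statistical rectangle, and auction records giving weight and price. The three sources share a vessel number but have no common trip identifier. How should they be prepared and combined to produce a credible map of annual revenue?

Build trips from the positions, attach logbooks and sales by vessel and time, then spread each landing's value over the positions where the vessel was fishing. The R package VMStools and the ICES VMS and logbook workflow cover most of this.

1. Standardise vessel numbers, species codes and weight units, and convert times to UTC. Remove duplicates, inland positions and impossible speeds.
2. Split tracks into trips using harbour polygons, and give each an identifier. A port call can leave no position in harbour if it is brief or the unit falls silent, merging two trips and misplacing their value. Where gaps near ports are common, also split when a vessel disappears inbound and reappears outbound with time to have steamed in, landed and returned. Check these splits against auction dates, and tune the rule for each port.
3. Match logbook days to the trip containing them. Link each sale to the latest preceding arrival, allowing about three days, and check weights after converting gutted to live weight.
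4. Identify fishing from speed histograms for each gear, excluding harbour approaches. Start around 2 to 4 knots for otter trawls and 4 to 7 for large beam trawls. Speed works poorly for nets, so seek skippers' plotter records.
5. Value each logbook entry by sharing the trip's sales of each species in proportion to logged weight. Use monthly port prices where sales are missing.
6. Divide that value among fishing positions for the same day and rectangle, weighted by time interval. Failing that, use the same rectangle within the trip, then the whole trip. Mapped plus unallocated value should equal the total landed.
7. Sum the values inside the site boundary, and grid them at about 0.05 degrees for display. Use at least five years, adjusted for inflation, and report the annual mean and range.

A trawler can cover 6 to 14 nautical miles between positions, so for a small site, interpolate tracks or use AIS. Rerun with different speed thresholds to show how sensitive the estimate is.

Report untracked vessels separately, typically those under 12 metres in European data, apportioning their rectangle totals by suitable habitat or interviews. Show the draft map to local skippers, who will quickly spot missing grounds.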